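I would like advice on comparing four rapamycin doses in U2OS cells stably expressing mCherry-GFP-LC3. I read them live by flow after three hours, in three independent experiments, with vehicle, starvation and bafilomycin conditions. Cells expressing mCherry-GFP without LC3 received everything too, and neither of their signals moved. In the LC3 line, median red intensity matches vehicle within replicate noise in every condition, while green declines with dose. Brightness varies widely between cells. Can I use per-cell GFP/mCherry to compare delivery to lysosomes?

The standard analysis divides GFP by mCherry, and its weakness is that any change common to both disappears. That matters when lysosomes have degraded enough reporter for red to fall along with green, as can happen within six hours. Each channel then needs its own score, corrected against cells lacking the LC3 fusion.

Your red signal, however, matches vehicle in every condition. There is no shared loss to cancel, and your control line shows no nonspecific shift. Go ahead with the ratio, which will also reduce the noise from uneven expression.

1. Gate live, single, reporter-positive cells identically in all samples. Exclude events that saturate a detector or sit close to background, since their ratios are unreliable.
2. Apply your usual compensation, and calculate GFP/mCherry for each cell.
3. Take the median ratio for each well and divide it by the value for vehicle on the same plate. A result below one indicates increased delivery to acidic compartments.
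4. Plot this normalised ratio against dose. Treat the three experiments as your replicates, and judge each change against the variation among vehicle wells.
5. Check that starvation lowers the ratio and that adding bafilomycin A1 largely prevents the fall caused by rapamycin. This ties the response to lysosomal acidification.
6. Confirm the dose you choose by LC3 immunoblotting with and without bafilomycin.

Describe the outcome as lysosomal delivery, which is what you asked about. A lower ratio does not by itself show that more material was degraded. Keep using live samples, because fixation removes the pH gradient on which the signal depends.

Laboratories differ on how soon mCherry begins to fall, so inspect the red channel again whenever you lengthen the exposure or change the drug or clone. For the present experiment, you have already made that check.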